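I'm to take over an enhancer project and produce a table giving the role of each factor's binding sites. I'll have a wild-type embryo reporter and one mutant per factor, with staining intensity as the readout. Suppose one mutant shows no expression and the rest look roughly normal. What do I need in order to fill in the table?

First I'll combine the silencing mutation with mutations in a candidate repressor's sites, choosing a factor present in those cells that represses elsewhere. In fly even-skipped 2+7 reporters, predicted Caudal sites look activating, yet stripe 2 returns when Hunchback sites are mutated too, because the Caudal-site sequences block Hunchback repression. My enhancer may or may not work that way.

I'll compare wild type, both singles and the double at one insertion site. If the second mutation rescues, but doesn't raise expression alone, I'll enter "blocks repression". Otherwise I'll enter "required".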